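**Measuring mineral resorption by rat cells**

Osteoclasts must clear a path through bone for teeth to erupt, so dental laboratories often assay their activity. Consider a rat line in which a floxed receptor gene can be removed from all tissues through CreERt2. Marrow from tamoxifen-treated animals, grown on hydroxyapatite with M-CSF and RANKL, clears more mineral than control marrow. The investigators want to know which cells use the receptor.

A quick attribution to osteoclasts could assign the receptor's function to the wrong cell. Marrow brings the effects of its former surroundings into culture, and precursors primed or enriched in a mutant rat might produce all the extra clearing even if their own receptor is irrelevant.

The remedy is to let the cells lose the gene only after harvest. Prepare macrophages from untreated floxed rats with and without Cre, and give portions of each either vehicle or 4-hydroxytamoxifen. The mouse starting condition, 300 nM for 72 hours, needs checking for viability and for deletion by genomic qPCR. Differentiate with RANKL, including a submaximal dose, and measure osteoclast number and cleared area. The treatment difference with Cre, less that without Cre, estimates the intrinsic contribution.

Recovery of the original phenotype supports action in the lineage. Its clear absence after efficient deletion points to other cells, although culture can miss early or niche-dependent roles. Evidence for carry-over comes from a single gene family in mice, so its importance in rats must be checked by this comparison.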